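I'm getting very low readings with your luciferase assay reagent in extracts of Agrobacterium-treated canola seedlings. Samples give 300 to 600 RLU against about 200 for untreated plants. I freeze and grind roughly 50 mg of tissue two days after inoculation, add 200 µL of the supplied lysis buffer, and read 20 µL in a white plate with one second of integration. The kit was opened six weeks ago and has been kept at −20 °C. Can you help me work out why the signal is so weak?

My best bet is low expression in the seedlings, though tired reagent can look the same. To separate them, read purified luciferase or a known positive extract in lysis buffer alone and spiked into untreated canola extract. Two strong readings point to expression, two weak ones to the reagent or reader, and a drop only in canola extract to inhibition.

If expression is the problem, vacuum infiltrate four- to six-day-old seedlings at OD600 0.5 with 200 µM acetosyringone and 0.005% Silwet L-77, until the cotyledons look water-soaked. Keep them near 22 °C and sample cotyledons separately on days two, three and four. Read the rest of the seedling once for comparison, since organs can express very unequally and a mixed sample may dilute the signal. Include a 35S luciferase control, ideally with an intron so bacteria can't contribute signal. Co-delivering p19 often helps too.

Reagent is next. Six weeks at −20 °C is usually fine for unmixed components, but reconstituted firefly substrate can fade over that time, especially with repeated thawing. Check the storage limit in your kit's manual, try a fresh vial, and keep single-use aliquots dark at −80 °C. Bring it to room temperature before use, and confirm that it matches your luciferase and that no emission filter is selected.

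Extraction is the third possibility. Your tissue to buffer ratio is reasonable, but the enzyme is easily lost as ground tissue thaws. Add buffer to the still-frozen powder, spin cold for five minutes and assay promptly. If the spike showed inhibition, dilute the extract fivefold.

For the next run, integrate for ten seconds and read immediately after adding reagent, since flash formulations fade within minutes. This improves precision but won't rescue poor expression. If canola stays near background, test the same culture in Nicotiana benthamiana. A strong signal there means canola delivery needs work, perhaps with AGL1 or EHA105, while a weak one points to the construct or strain.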